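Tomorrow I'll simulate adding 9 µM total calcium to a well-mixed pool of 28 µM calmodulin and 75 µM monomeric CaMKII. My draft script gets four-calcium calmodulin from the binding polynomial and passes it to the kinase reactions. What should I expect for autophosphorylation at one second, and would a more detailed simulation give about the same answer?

I should expect my script to run far higher, possibly a hundredfold, than one that follows each lobe's kinetics. Calcium is limiting and the readout is early, which is where these models diverge.

I'll write mass-action equations for all nine lobe occupancies, free and kinase-bound, with calcium conserved and rates constrained by dissociation data and microscopic reversibility. Pairs will phosphorylate at about 1 per second with full calmodulin, and 10 to 20 times slower with one loaded lobe. Unless my unaltered draft agrees at one second, I'll use the kinetic version.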